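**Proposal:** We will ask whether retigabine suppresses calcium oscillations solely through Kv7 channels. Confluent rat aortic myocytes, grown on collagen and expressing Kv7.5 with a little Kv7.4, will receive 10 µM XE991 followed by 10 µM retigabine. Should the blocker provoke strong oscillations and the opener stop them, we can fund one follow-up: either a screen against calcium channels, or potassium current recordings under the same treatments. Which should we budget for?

**Review:** The choice turns on whether an inhibited pathway can be regarded as missing. Inhibition commonly spares some activity, which then gets attributed to a different source. In mouse reporter assays, kidney phosphatase activity can withstand both heating and an inhibitor, and be misread as expression of the introduced gene.

Here, spared Kv7 current could be misread as an action on calcium channels, sending the budget after the wrong protein. Strong oscillations would be no reassurance, since partial block can trigger them.

I recommend the potassium recordings. Your minor subunit, Kv7.4, is largely blocked by 10 µM XE991 and responds little to retigabine afterwards. Your major one may lose only about 40% of its current, and retigabine can lift partly blocked Kv7.5-containing channels above their untreated level. Published experience is inconsistent, so establish this in your myocytes. Record current in vehicle (Iv), blocker (Ix) and both drugs (Ir), and calculate (Ir − Ix)/(Iv − Ix). A value near or above one, falling as XE991 is increased, would support rescue through Kv7. Reserve the screen for an effect that outlasts measured, near-total block.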